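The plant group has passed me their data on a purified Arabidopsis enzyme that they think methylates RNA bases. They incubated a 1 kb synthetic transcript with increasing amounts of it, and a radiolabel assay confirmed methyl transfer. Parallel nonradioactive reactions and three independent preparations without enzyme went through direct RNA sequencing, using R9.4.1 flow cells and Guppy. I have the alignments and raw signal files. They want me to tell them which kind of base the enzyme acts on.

My instinct is to plot four overall mismatch curves, but those could fail me twice. Methylated A may barely move them, and a modified C can show up mainly as errors at U, already the worst-called base in this system.

The useful question is which sites depart furthest from their own normal behavior. I'll get mismatches / (matches + mismatches) at every site and deduct its no-enzyme average, taking depth and noise limits from the replicates. After sorting, I'll compare the base makeup of the top 50 sites with the bottom 50 and the whole substrate. A base enriched against both becomes my candidate.

Those 5% slices may be too wide if the enzyme has few targets, so I'll try narrower ones too. Any enrichment that also appears between no-enzyme samples is suspect. Indels and dwell could help, although I expect small dwell shifts, and normal-looking currents would rule nothing out.

Evidence for this approach is slim and concerns analogues incorporated during transcription. If the enzyme actually methylates the ribose, I could name the wrong base. I'll ask for known methylated standards and nucleoside mass spectrometry.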